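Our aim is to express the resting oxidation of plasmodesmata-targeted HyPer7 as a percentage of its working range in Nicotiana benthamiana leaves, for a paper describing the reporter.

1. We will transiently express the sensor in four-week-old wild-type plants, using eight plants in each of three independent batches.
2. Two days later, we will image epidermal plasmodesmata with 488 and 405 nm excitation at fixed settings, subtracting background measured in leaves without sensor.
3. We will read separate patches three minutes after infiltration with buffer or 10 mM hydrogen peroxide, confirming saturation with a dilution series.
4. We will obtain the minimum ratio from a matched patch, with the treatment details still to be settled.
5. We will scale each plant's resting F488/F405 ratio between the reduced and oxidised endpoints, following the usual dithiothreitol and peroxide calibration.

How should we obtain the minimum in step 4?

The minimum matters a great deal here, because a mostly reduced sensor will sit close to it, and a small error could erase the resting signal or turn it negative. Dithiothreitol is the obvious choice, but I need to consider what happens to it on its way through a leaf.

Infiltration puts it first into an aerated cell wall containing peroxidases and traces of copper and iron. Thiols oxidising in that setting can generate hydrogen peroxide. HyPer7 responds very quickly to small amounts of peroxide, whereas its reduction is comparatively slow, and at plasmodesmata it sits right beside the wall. Is there any reason for that side reaction to win here? It could if the tissue already handled peroxide abnormally, as in a line with altered scavenging or stress signalling. These are wild-type plants at rest, however, with their normal peroxide removal and thiol reduction systems working alongside a large excess of added reductant. Nothing in the design sets them apart from the material for which the usual calibration is intended. You also need only an operational lower end of the working range, without proving that every sensor molecule is reduced.

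I would therefore obtain the minimum by infiltrating a matched patch with 10 mM dithiothreitol and imaging it after three minutes, exactly as for the other patches. Make the solution fresh in the same buffer, which limits peroxide accumulating before use, and check that it lowers the ratio relative to buffer alone. Each plant's resting percentage is then 100 times its resting ratio minus that minimum, divided by the span between its two endpoints.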